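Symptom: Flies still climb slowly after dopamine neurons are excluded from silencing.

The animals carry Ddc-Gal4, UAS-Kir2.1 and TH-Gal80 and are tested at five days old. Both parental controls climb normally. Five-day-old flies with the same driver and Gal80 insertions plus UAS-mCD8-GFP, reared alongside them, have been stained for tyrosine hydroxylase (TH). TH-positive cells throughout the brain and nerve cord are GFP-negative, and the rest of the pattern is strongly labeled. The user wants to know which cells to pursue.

Diagnosis: A phenotype can survive the addition of Gal80 because the supposedly protected cells are still partly silenced. This happens when the chosen promoter makes too little Gal80 for the Gal4 in those cells, even if it comes from their defining marker. The sign is residual reporter in marker-positive cells, and a Gal80 line from a co-expressed gene may then suppress better.

That sign is absent here. The staining used the actual driver, matched the age of the assay and covered both brain and nerve cord. It shows suppression in the dopamine neurons and continued expression in the intended targets. There is no reason to search for another promoter.

Action: Keep TH-Gal80 and read the subtraction in the ordinary way. Compare climbing with and without Gal80 against both parental controls, treating independent vials as replicates. The defect that remains points to the TH-negative cells of the Ddc-Gal4 pattern. Follow it up with narrower drivers for those cells, beginning with the serotonin neurons.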